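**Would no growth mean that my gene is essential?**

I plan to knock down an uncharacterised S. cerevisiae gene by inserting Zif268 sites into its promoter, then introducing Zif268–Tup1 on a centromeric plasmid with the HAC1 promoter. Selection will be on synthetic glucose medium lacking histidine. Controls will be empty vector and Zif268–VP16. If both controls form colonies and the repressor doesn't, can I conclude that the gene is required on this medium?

**Best answer**

Your readout is general sickness, and your tool finds its target by a very short sequence. A silencer guided that loosely can also shut down unrelated genes, and if any of them is vital, the cells stop growing whatever the intended target does.

Here the nine-base Zif268 site has dozens of expected chance matches in the genome. Neither control brings Tup1 to them, so neither tests this possibility. You could end up calling a dispensable gene essential.

So no, you couldn't conclude that. Yeast that grow well with a Zif268 activator give no pickable colonies with Zif268–Tup1, even when it is expressed as modestly as yours and aimed only at a reporter. Unintended silencing is probably responsible, though that hasn't been shown directly.

Switch to TetR–Tup1, which permits normal growth, with an SV40 nuclear localisation linker between the two parts and the same HAC1 promoter. Insert four tet operators at your gene and check that this strain grows without repressor. Then transform both it and the unedited parent, plating with and without 50 µM tetracycline. If the gene is required, only the edited strain should stall, and tetracycline should rescue it.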